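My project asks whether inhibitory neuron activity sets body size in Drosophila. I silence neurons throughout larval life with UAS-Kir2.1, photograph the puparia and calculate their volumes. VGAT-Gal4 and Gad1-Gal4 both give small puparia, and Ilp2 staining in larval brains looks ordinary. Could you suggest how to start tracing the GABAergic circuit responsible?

You may be silencing two separate circuits. In larvae, the standard versions of these drivers differ in pattern and only partly match GABA staining. VGAT-Gal4, unlike Gad1-Gal4, also puts Kir2.1 into the insulin-producing cells (IPCs), and ordinary Ilp2 staining cannot exclude these growth regulators.

Their role here is untested, so begin by silencing with Ilp2-Gal4. Then repeat VGAT-Gal4 silencing with and without Ilp2-LexA driving LexAop-Gal80, verifying reporter loss from IPCs. Compare volumes with matched controls by sex. Complete recovery implicates IPCs, partial recovery suggests shared responsibility, and no recovery directs you elsewhere.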